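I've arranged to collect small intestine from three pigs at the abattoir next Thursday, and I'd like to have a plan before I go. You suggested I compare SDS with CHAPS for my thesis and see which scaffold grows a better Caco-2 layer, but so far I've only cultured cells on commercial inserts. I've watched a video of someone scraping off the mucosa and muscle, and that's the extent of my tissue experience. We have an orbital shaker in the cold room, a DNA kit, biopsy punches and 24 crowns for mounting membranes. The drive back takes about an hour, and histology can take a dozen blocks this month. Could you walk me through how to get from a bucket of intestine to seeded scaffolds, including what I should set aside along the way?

Give every pig both detergents, and practise scraping on spare gut first.

1. Collect a metre of jejunum per pig, rinse, and transport separately in iced PBS with antibiotics.
2. That day, open along the mesenteric border and scrape to translucent submucosa, avoiding Peyer's patches. Photograph and separate the smooth and wrinkled regions lying side by side. Notch to identify the luminal face.
3. Fix and freeze untreated samples. Freeze spare sheets, labelled by pig and region.
4. Use one region throughout, say smooth, since Caco-2 might grow differently on each, mimicking a detergent effect. Randomize neighbouring pieces to 0.1% SDS or 8 mM CHAPS, initially shaking for 24 hours at room temperature, since SDS precipitates cold.
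5. Rinse, treat with DNase, then wash cold for three days.
6. Sample for DNA (target below 50 ng/mg dry) and histology, making nine blocks including untreated.
7. Disinfect in 0.1% peracetic acid for two hours, rinse thoroughly, mount luminal side up, and soak overnight in medium.
8. Per pig and detergent, seed three crowns at 100,000 cells/cm² and leave one blank, totalling 24. Follow TEER for 21 days alongside commercial inserts, counting pigs as replicates.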